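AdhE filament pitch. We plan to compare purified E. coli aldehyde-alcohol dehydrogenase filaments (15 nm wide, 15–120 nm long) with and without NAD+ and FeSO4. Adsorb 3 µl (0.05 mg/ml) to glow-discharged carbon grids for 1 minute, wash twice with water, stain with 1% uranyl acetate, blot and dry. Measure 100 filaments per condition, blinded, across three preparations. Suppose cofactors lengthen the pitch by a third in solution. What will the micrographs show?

The obvious expectation is that filaments with cofactors will look like stretched springs, with turns spaced about a third further apart than in the compact controls.

Grid preparation could undo this if the water washes removed NAD+ and let the filaments relax, or if acidic stain and drying distorted them enough to hide the difference. However, the filaments are already attached to carbon along their length before the brief washes, which restrains rearrangement, and uranyl acetate fixes protein structure quickly. Drying mainly flattens them, affecting height and apparent width more than axial spacing, and both conditions receive the same treatment. For a pitch of roughly 10 nm, the change is about 3 nm per turn, which accumulates to an easily measured distance over several turns. The shortest filaments contribute little, so pitch should come from those showing at least three turns.

The expectation holds. The micrographs should show visibly more open helices with NAD+ and FeSO4, with a mean pitch roughly 1.3 times the control, although absolute values may differ slightly from those in solution.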